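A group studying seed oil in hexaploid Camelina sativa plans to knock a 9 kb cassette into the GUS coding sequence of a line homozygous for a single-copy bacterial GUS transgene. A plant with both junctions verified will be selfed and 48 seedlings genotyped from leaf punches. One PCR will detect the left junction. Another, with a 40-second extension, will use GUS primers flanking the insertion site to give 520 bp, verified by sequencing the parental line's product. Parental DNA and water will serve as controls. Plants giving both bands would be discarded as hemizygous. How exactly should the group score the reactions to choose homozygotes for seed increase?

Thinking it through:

The scoring depends on the 520 bp band appearing only when an uninterrupted GUS allele remains. Hexaploidy would normally worry me, because homeologs could supply that band in every plant. Here, though, the target is a single-copy bacterial transgene with no counterparts in the other subgenomes, so it should segregate as one ordinary locus.

Could the edited allele amplify with the flanking primers? Its product would be about 9.5 kb, far beyond a routine 40-second extension, and could not be mistaken for 520 bp anyway. Homozygotes should give no short band.

The polymerase deserves a thought, since enzyme made in E. coli can carry traces of host DNA, and GUS comes from E. coli. That could make a homozygote look hemizygous. However, such traces should be minor at ordinary genotyping cycle numbers, and the water control uses the same reagents. A failed leaf extraction could also erase the band, but the junction reaction on that extract would then fail too. A chimeric parent might transmit the insertion less often, which would change the yield without changing what the bands mean. I see no good reason to alter the design.

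I would accept a run when parental DNA gives only the 520 bp product and water gives nothing in either reaction. A seedling with a clear left junction band and no 520 bp band scores as homozygous for the insertion. One with both bands is hemizygous, one with only the 520 bp band lacks the insertion, and one with neither is a failed sample to repeat.

With normal transmission from a hemizygous parent, 48 seedlings should give roughly 12 homozygotes, 24 hemizygotes and 12 without the cassette. I am confident the group can go ahead as planned and increase seed from the plants showing only the junction band.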